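A cell biologist naturally assumes that fluorescent spots accumulating under a degradation blocker represent autophagy, the cell's recycling process. After long exposures, however, counts change even in mutants that cannot perform autophagy, possibly because other processes are upset. Any extra spots inflate the estimate.

Similarly, blocking N-type calcium channels in a neuron ought to reveal their share of calcium entry. Instead calcium rises, because partner potassium channels open less and the voltage spike broadens. Both measurements contain more than the loss of the target.

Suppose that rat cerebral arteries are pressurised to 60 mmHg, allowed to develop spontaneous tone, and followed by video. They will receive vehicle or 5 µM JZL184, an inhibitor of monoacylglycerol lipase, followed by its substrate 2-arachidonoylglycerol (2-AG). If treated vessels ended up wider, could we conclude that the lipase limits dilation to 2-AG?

Diameter, like a spot count, pools every action of the drug. In phenylephrine-contracted rat mesenteric arteries, JZL184 above 300 nM reportedly produces relaxation by itself, although the evidence is limited and the mechanism unknown. Should cerebral vessels behave likewise, the extra width would be wrongly ascribed to preserved 2-AG. The conclusion would therefore be premature.

As with the autophagy blocker, seek an exposure that works without the side effect, since the inhibitor is usable only below its own relaxing concentration. Begin at 300 nM for 40 minutes, enough to augment 2-AG responses in mesenteric arteries. Track diameter under inhibitor alone and vehicle for the entire protocol, lowering the dose if they diverge, and only then test 2-AG.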